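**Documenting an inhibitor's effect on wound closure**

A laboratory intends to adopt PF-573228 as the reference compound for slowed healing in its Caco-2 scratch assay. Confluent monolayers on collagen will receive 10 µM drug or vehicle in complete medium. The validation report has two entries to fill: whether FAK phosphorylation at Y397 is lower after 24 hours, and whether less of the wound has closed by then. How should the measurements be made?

A phosphorylation blot reports on the site probed, at the moment of lysis. FAK phosphorylates itself at Y397, so pY397 is the appropriate readout of its inhibition, whereas a downstream kinase need not follow it. In subconfluent Caco-2 cells in serum, for example, this treatment raises phospho-ERK. That response differs between labs and systems, and anyone drawing a conclusion about ERK should check its direction early and late in their own cultures.

Neither entry in this report depends on ERK. Both concern the 24-hour endpoint, where the ordinary expectations hold: pY397 is lower and less of the wound has closed. The standard procedure is sufficient.

1. Grow replicate wells to confluence, scratch them uniformly and rinse away loose cells.
2. Add drug or an equal concentration of DMSO in the same medium.
3. Photograph marked positions immediately and again at 24 hours.
4. Measure the open area with treatment labels hidden. Calculate percent closure as 100 × (starting area − final area)/starting area, and average the fields within each well.
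5. After the final photograph, lyse the cells on ice with protease and phosphatase inhibitors.
6. Blot equal amounts of protein for pY397 and total FAK, keeping the signals within the linear range. Divide pY397 by total FAK and express the treated ratio relative to vehicle.
7. Repeat with at least three independent cultures, and report each effect with its confidence interval, using the culture as the replicate.

If pY397 is not reduced, check the stock, dilution and antibody before interpreting the wounds. If both pY397 and closure are reduced, enter the two results and adopt the compound as the reference.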